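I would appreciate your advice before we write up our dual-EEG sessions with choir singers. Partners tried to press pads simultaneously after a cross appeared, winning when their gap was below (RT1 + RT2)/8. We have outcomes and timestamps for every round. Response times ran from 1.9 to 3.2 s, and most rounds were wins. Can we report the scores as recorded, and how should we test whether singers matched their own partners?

A hasty review would wrongly dismiss your wins as the product of racing. That problem occurs when both players react within a few hundred milliseconds, where naturally similar reaction times meet the margin without coordination. It is addressed by smoothly narrowing the margin below 1.6 s and telling players that fast responses make the task harder. Your earliest press came at 1.9 s. Nobody raced, and the narrower rule would return identical scores.

Go ahead with the recorded outcomes, and state the rule and the response time range. Show the time distributions and raw gaps too, since presses around 2.5 s receive a generous margin of about 0.6 s. Break the results down by run to reveal any change over time.

To test partner matching, combine each singer's times with those of people they never played with, and apply the same rule. True partners should win more often and have smaller gaps. Results with these games are mixed between laboratories, so check that advantage in your singers before claiming it.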